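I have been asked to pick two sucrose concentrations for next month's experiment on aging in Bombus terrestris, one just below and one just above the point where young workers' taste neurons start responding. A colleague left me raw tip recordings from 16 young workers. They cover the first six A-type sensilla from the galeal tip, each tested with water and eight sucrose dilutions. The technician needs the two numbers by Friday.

Both numbers depend on a threshold, and that depends on which sensilla I let in. Positions 4–6 are more active in water than positions 1–3, and I have no way to tell those spikes from the main sugar neuron's. If I take them as sugar responses, I could choose two solutions that are both too weak.

Could I subtract the blanks? Lactose, xylose and mannose switch water firing off above roughly 10 mM without stimulating the sugar neuron. Assuming sucrose also suppresses it, I would be calculating:

count(c) − count(water) = sugar spikes − lost water spikes.

I could then choose two solutions that are both above threshold. An additive position term makes the same mistake. I will have to give up half the files.

1. I will check the water traces by position before opening any sucrose traces, because the pattern is not widely confirmed. With spare bees, I will also run a lactose series to see how the residual background behaves.
2. Provided the pattern holds, I will lock in sensilla 1–3 for all 16 workers and set 4–6 aside.
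3. I will confirm from the log that demineralized water came first and contacts were at least three minutes apart.
4. I will count from 0.1 to 1.1 seconds after each artifact. Going by timing, I will retain lone spikes and bursts spaced at 5–10 ms, and discard the additional spike in any doublet under 2.5 ms.
5. With hairs unaveraged, I will fit `spikes ~ factor(concentration) + (1|bee) + (1|bee:hair)` and let the residuals guide the error family.
6. I will find the weakest dilution significantly above water after adjusting for eight comparisons. That dilution and the next one down go to the technician.

I should add that the lower solution is not proven inactive, and that neither number tells us what a whole bee can detect.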